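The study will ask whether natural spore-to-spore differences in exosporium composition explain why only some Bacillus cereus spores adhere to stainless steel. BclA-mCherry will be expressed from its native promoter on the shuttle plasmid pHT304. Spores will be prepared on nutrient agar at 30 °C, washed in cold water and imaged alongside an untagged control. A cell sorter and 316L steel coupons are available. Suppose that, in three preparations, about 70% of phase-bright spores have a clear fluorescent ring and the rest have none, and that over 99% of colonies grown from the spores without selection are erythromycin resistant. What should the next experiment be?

Sorting ringed and dark spores onto steel would address the study's question only if the two classes reflect a difference that exists without the reporter. Three consistent preparations show that the split is reproducible, and scoring phase-bright spores largely excludes germination as its source. Slow mCherry maturation is also a weak explanation for a complete absence of signal in mature spores grown aerobically on agar.

Plasmid loss is the obvious alternative. The resistance test reports on the forespore, which founds the colony, whereas BclA is made by the mother cell, which lyses. The test therefore samples the wrong compartment. Even so, a plasmid that reaches the small forespore more than 99% of the time is unlikely to be missing from 30% of the much larger mother cells. Outright loss is improbable, although resistance says little about mother-cell copy number or whether the fusion remains intact.

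The more serious issue is what darkness means. A fluorescent fusion is normally read as a proxy for the native protein, but this strain, as described, retains chromosomal bclA. Tagged and native molecules compete for attachment to the exosporium, and BclA undergoes proteolytic processing during assembly. A dark spore could thus carry a complete native nap, having expressed or incorporated little fusion. It could equally lack BclA or have shed its exosporium. The untagged control measures autofluorescence and cannot separate these possibilities. Moreover, mCherry displayed on the outer surface may itself alter adhesion, so even a convincing difference between sorted fractions could be created by the label.

The next experiment should be anti-BclA immunofluorescence on untagged wild-type spores, with the reporter strain stained alongside using a spectrally separate dye. A bclA deletion strain should define background. A comparable BclA-poor class in the wild type, together with weak staining of the mCherry-dark spores, would justify proceeding to coupons. Uniform wild-type staining would assign the split to the construct. A reporter artifact is a substantial risk, though unproven, and sorting should await this comparison.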